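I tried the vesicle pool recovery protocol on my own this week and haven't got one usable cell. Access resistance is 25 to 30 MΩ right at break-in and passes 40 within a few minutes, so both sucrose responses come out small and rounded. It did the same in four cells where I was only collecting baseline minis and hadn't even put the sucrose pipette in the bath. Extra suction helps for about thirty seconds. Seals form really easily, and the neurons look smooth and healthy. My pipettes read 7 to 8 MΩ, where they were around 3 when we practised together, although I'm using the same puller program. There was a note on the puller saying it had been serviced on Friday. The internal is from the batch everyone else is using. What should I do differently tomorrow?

Your pipette tips are almost certainly too small. The service probably changed the filament or its calibration, and narrow tips seal easily but give high access and reseal, just as you describe.

Tomorrow, check that the glass is the same, run a ramp test if the puller has one, and reset the heat in a copy of the program. Lower heat or velocity in small steps until you get about 3 MΩ consistently. Sealing may take slightly longer.

Record five minutes of baseline before bringing in sucrose, looking for access below about 15 MΩ with under 20% drift. If it still climbs with larger tips, use a fresh, filtered aliquot of internal and check for pipette drift. Add your new settings to the puller note, too.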